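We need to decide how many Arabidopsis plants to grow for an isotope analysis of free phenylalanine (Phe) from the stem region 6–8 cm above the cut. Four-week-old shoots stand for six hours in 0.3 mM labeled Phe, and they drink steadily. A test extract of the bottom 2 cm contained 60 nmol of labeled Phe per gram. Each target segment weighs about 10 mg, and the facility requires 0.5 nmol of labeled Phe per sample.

Start from a balance: free label equals arrivals minus exports minus consumption. Solution first passes the lignifying base, which apparently captures Phe and consumes it faster when fed. Uptake minus unfed consumption therefore greatly overstates upper pools. Expect concentrations 20–30 times below basal, even with uniform endogenous Phe.

It follows that stems needed = required amount / (segment mass × basal concentration / 25).

Here, 0.5 / (0.010 × 2.4) gives about 21 stems per sample, before extraction losses. The divisor rests on limited evidence, so assay consecutive 2 cm segments before sowing.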